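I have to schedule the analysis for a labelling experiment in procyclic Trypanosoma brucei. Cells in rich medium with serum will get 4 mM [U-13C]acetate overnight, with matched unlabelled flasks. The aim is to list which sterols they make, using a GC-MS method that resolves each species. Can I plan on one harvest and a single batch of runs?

I'm looking for new molecules in cells that also import lipids, and a modest addition can disappear into a big, mostly unchanged stock. That probably explains why their total fatty acids stay at 13C background, although 14C shows them receiving roughly as much acetate as sterols.

For that to trouble me, my target would have to be measured together with a great excess of unlabelled material. The sterol pool is much smaller, and its imported cholesterol runs as a separate peak. Endogenous sterols label clearly under exactly these conditions.

One harvest will do. I'll run labelled and unlabelled samples in the same batch, plot enrichment for each sterol, and list those above their controls, expecting cholesterol to remain at background.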